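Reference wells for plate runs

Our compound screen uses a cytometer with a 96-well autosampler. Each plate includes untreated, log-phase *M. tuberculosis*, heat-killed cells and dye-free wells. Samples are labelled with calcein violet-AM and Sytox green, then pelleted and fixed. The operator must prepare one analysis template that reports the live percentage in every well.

Templates usually take quadrants from dye-free wells, which can count healthy cells as damaged.

1. Take the calcein cutoff from dye-free wells, because they show autofluorescence.
2. Fit the Sytox boundary around the live cluster in stained, untreated wells, because intact cells carry some dye background.
3. Expect about 90–95% calcein-only and 0–5% Sytox-only, because loading and fixation cost little. This range has narrow support, so confirm it in our plates with fresh cultures.
4. Investigate readings of 60–70%, because they suggest misplaced gates or ageing cells.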